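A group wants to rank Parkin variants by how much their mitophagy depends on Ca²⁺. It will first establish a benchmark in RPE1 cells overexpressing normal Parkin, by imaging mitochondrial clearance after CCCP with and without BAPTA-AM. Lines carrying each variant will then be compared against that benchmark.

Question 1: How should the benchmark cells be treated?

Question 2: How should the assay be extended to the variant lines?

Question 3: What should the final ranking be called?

**Answer 1:** Use 5 µM BAPTA-AM, which inhibits clearance without detectably altering general autophagic flux. At 10 µM, flux drops markedly, so the ranking could reflect general autophagy defects.

**Answer 2:** Check each line first. Blot lipidated LC3 with and without 200 nM bafilomycin A1, both with and without CCCP. Require a clear rise in vehicle, and lower the chelator dose if it shrinks that rise.

**Answer 3:** Off-target action remains possible even at 5 µM. Call it BAPTA-AM sensitivity, and seek BAPTA-free evidence, such as flux-controlled uniporter knockdown, before claiming Ca²⁺ dependence.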